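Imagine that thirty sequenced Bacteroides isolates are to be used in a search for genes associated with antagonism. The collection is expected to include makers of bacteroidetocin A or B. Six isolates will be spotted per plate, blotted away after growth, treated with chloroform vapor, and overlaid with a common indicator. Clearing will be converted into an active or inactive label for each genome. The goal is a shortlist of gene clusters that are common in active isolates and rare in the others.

Start with what the comparison needs. For each cluster, calculate the fraction of active isolates carrying it minus the fraction of inactive isolates carrying it. Crediting a producer's clearing to an inactive neighbor damages both terms, because a carrier enters the inactive group and a noncarrier enters the active group.

Now consider how the labels arise. A spot releases an inhibitor, its cells are removed, and the lawn reports where that inhibitor finally lies. With bacteroidetocin A or B, this is often in irregular streaks and patches, sometimes far from the producer. The molten overlay may carry the peptides, or blotting may spread them. Either way, accepting only round halos can lose real producers, and choosing the nearest spot can create false ones. The reach of the patches is not established, so wider spacing cannot be relied on.

It follows that irregular clearing identifies a strain only when that strain is the sole candidate and handling is ruled out. This gives the procedure.

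1. Put known producers on separate plates. For the remaining isolates, mark each footprint before blotting.
2. Inspect the whole lawn. Leave ambiguous clearing unassigned, even where it overlaps a footprint.
3. Retest every possible source from that plate alone, in duplicate. Blot, chloroform, and overlay a producer-free plate in exactly the same way.
4. If the control has gaps, correct the technique and repeat before assigning labels.
5. With a clean control, label a strain active if stray clearing recurs on its plates, and keep it separate afterward. Score compact zones normally. If nothing clears, leave the original patch unconfirmed and credit nobody with it.
6. Keep the labels binary, because streak size does not measure potency.

Finally, set aside isolates whose status remains unresolved, calculate the difference in fractions from the settled labels, and shortlist the clusters with the largest values.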